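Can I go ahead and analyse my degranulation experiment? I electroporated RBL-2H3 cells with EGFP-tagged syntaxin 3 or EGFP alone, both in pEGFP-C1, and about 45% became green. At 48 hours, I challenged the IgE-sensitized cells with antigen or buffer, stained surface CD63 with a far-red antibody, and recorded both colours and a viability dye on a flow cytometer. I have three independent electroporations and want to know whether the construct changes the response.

You recorded EGFP and CD63 on each individual cell, so you already know which responses came from transfectants. Go ahead with ordinary gating.

An efficiency of 45% would matter for a whole-well measurement such as β-hexosaminidase release. There, untransfected cells contribute to the same supernatant and conceal about half the effect, and giving G418 from 24 to 48 hours can help by enriching cells with the resistance plasmid. Your gate already excludes the negative cells, so adding the drug would be an unnecessary treatment.

Gate on live singlets, apply compensation, and set the EGFP boundary using nonfluorescent cells. Within the green population, use the buffer samples to set the CD63 threshold. For each construct, calculate the percentage that is CD63-positive with antigen minus the percentage with buffer, and report the baseline too. Median CD63 fluorescence is a useful companion measure.

Then compare syntaxin 3 with EGFP alone within each run, treating the three electroporations as your replicates. Provided you collected enough green events, these files can address your question.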